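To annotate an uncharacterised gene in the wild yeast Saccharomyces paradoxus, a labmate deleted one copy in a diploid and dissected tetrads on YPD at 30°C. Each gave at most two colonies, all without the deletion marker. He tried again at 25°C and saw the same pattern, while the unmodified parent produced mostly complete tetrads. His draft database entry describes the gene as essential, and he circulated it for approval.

The entry claims more than the plates show. Both attempts used YPD, so he knows only that the deletion spores fail on that medium at those temperatures. Rich medium is not always the gentlest choice. In the W303 background of S. cerevisiae, hof1Δ spores die on it at 25°C, but most grow on synthetic glucose medium without any further cooling.

He should divide tetrads from one sporulation among four conditions, using YPD and fully supplemented, nonselective synthetic plates, each at 25°C and at a cooler temperature such as 20°C. He should allow about a week, or longer if tiny colonies are still growing. For each condition, he can then calculate recovery as marked colonies divided by unmarked colonies, with one representing full recovery. If mutants appear, he should use the best condition for all later handling and freeze several promptly.

The precedent is one gene in one background, and its mechanism is unknown, so a rescue in this species is only a possibility. If nothing grows, the entry should report inviability and state the conditions tested.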